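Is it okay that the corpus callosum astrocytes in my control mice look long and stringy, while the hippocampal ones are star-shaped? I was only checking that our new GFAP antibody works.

Yes, that's just how they should look. The corpus callosum contains fibrous astrocytes, whose long, sparsely branched processes tend to run along the axon bundles. The hippocampus contains protoplasmic astrocytes, whose branches spread in all directions and look like stars with GFAP. Seeing both shapes in the right places is good evidence that your antibody works.

You may also notice a bright border at the pial surface and processes outlining blood vessels, both of which are normal. Much of the cortex will probably look surprisingly empty, because many astrocytes there express little GFAP in healthy mice. Even in the hippocampus, you're seeing mainly the thick branches, since GFAP reveals only a small part of each cell.

If you haven't already included a section without primary antibody, add one to the next run to check background. That's particularly useful if the antibody was raised in mouse, since an anti-mouse secondary can also pick up the tissue's own IgG.

Otherwise, keep this dilution, note the lot number, and save an image of each region with its acquisition settings as a reference for future batches. When you start the real experiment, compare the same region across animals and set the exposure on your brightest group so that reactive astrocytes don't saturate.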